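Targeting a methylating enzyme to a DNA element in a leaf is meant to reveal whether methylation controls that element. A dependent element can nevertheless show no response, probably because the leaf has already methylated the incoming DNA.

Similarly, an engineered enzyme is added to tobacco cell extract to load an unnatural amino acid onto transfer RNA. Loading can proceed without it, probably through the extract's own enzymes, so its contribution is obscured. Each addition is judged against a background that may be doing the same work.

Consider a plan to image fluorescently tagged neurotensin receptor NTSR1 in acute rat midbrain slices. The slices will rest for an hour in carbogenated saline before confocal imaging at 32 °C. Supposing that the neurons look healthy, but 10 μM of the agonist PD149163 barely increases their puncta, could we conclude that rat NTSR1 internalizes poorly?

Here too, the preparation has a native version of what is added, and a system that is already stimulated has less room to respond. The slice corresponds to the leaf or extract, and its neurotensin to their resident enzymes. If cutting releases that peptide, a receptor that internalizes readily could move inside before imaging and be labelled unresponsive. This probably happens in mouse midbrain, and should be suspected in rat.

Before concluding anything, shield the baseline with a reversible antagonist. Recover and hold half the slices in 1 μM SR48692, withdrawing it only at imaging. Take a drug-free baseline, add 10 μM PD149163 and follow puncta for an hour. In mouse, leftover antagonist still allows a clear response. If ordinary recovery is masking one in rat, the pretreated half should start with more surface label and gain more puncta.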